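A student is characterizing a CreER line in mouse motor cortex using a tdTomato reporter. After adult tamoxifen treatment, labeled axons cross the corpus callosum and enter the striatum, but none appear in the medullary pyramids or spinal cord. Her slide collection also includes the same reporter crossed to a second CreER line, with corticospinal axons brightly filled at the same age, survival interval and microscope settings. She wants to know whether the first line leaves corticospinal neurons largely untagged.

Seeing an axon requires two successive events: the driver tags the neuron, and the reporter makes the tagged axon visible. Thus,

P(seen) = P(tagged) × P(visible given tagged).

Rearranging gives

P(tagged) = P(seen) / P(visible given tagged).

The inference breaks down when the denominator approaches zero, as happens when a reporter is barely expressed in one neuronal class. Almost any amount of tagging then yields an empty tract, in every mouse examined. If that possibility were open, she would need a positive control for the class and a repeat induction with a reporter at another locus.

Her second cross already closes it. The identical reporter fills corticospinal axons under matching conditions, so the denominator is well above zero. She does not need its exact value to conclude that little visible labeling means little tagging.

She should score the tracts in the ordinary way and report that, at this dose and age, the first line captures neurons projecting to the opposite cortex and striatum while largely sparing corticospinal neurons.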